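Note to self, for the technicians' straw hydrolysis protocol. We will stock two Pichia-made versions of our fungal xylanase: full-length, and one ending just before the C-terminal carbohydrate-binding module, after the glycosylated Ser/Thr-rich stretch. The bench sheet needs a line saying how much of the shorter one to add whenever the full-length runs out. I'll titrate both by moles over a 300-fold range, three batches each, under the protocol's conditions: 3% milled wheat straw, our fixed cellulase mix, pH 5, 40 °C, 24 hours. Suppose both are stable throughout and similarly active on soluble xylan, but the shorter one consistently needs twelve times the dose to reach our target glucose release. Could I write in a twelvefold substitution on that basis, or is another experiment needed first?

Our readout is glucose, which the xylanase releases only indirectly by clearing xylan so that the cellulases can reach cellulose. Could a twelvefold dose raise that signal some other way? More enzyme stock brings more carbohydrate, but Pichia glycans are mostly mannose, and any carried-over sugar should be small beside the yield from 3% straw. Extra protein might also coat lignin and spare the cellulases. If so, it would do the same in the technicians' tubes, and the glucose would still be real product.

Could the readout be hiding a difference? If the cellulases became limiting, glucose would plateau and very different doses would look equivalent. A 300-fold titration shows us where that plateau lies, though, and we are comparing the doses needed to reach the target. A consistent ratio across three batches of each also argues against one poorly active preparation.

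Next we can ask whether the gap makes sense. Both enzymes are stable and similarly active on soluble xylan, so decay or a damaged catalytic domain is unlikely. Losing the binding module could readily reduce activity on insoluble straw. The remaining glycosylated stretch might contribute some binding of its own, which would matter if we were measuring the effect of removing all binding. Here we only need to know how much of this particular protein replaces the other. The ratio could shift with solids loading or incubation time, but we will have measured it with the protocol's own straw, cellulases, pH, temperature and duration.

We can therefore write in the substitution with high confidence and no further experiment. Because the proteins differ in mass, the line should read, "If full-length xylanase is unavailable for this protocol, use twelve times the molar amount of the short version."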